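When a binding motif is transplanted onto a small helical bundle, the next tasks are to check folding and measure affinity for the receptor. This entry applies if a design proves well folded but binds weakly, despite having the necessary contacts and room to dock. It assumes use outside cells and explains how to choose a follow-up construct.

1. Build several single-disulfide variants at well-separated sites, preserving receptor contacts, because the best location cannot be assumed.
2. Include a scaffold-only pair linking the far ends of the motif-bearing helices. As established for one three-helix design, this can boost apparent affinity over tenfold and outperform motif-adjacent pairs, despite a parent melting near 70°C.
3. Titrate every purified monomer beside the parent and natural binder, since neither distance nor thermal stability tells you how it will bind.
4. Choose the tightest, and confirm it in solution to exclude a surface artifact.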